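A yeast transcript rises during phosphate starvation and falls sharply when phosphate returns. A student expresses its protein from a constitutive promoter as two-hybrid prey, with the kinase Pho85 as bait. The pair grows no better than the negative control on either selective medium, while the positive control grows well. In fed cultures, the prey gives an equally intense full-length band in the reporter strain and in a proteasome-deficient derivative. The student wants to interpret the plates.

Question 1. When can nutrients in the agar conceal a real interaction?

They can do so when feeding causes the proteasome to destroy one partner so quickly that too little remains to drive the reporter. Plates containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO are then worth trying, because they can preserve that partner while still permitting colonies.

Question 2. Does anything here call for those plates?

No. A prey that was being depleted in this way would be scarce in fed reporter cells and more plentiful when the proteasome was impaired. This one is abundant in both strains. The falling transcript describes the native gene, whereas the fusion is made from a different promoter and is plainly present.

Question 3. What should the student conclude and do next?

The usual reading stands, which is that these constructs show no detectable interaction. The student should confirm comparable growth on the nonselective plate and record the negative. Swapping the fusion orientations is a reasonable routine follow-up, since an abundant protein can still be badly positioned.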